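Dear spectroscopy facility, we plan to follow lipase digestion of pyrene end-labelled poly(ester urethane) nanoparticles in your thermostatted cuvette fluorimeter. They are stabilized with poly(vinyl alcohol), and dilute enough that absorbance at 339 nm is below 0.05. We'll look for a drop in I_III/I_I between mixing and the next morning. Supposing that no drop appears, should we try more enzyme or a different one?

Inner-filter distortion would be many people's first thought, but your absorbance is too low for it to matter much.

The weak point is that success is defined by a dye moving from an environment you haven't characterized. A dye senses only its nearest neighbours, and if those are already polar, breaking up its carrier needn't make them more so. Your urethane groups or absorbed water might create that situation, in which case you could discard a lipase that works.

There is a precedent in pyrene end-labelled poly(ester amide) particles, although its cause is unsettled. Their ratio is water-like when intact, about 0.61, and climbs to 0.67–0.69 as they degrade. It can crest before digestion finishes and then partly retreat. Your polymer may or may not follow suit.

So keep the enzyme for now, and find out what degradation looks like. Compare intact particles with a portion hydrolysed in 2 mM NaOH for 24 hours at 37 °C, confirming cleavage by mass spectrometry, since yours may need harsher treatment. That should give the direction and range. Then repeat the digestion beside an enzyme-free cuvette, reading every few minutes at first. If the ratio rises and turns over, follow the rise from baseline and compare conditions by time to the peak.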